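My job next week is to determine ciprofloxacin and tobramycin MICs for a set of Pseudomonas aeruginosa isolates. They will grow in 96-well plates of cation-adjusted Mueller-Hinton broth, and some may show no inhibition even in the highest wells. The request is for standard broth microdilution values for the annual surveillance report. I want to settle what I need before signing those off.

An apparent lack of effect in a microplate makes me pause with this species. Some plasticizers leave pyoverdine unchanged in King B plates but lower it considerably in M9 succinate flasks, though that may not extend to every strain. If I were claiming that a compound did not affect that pigment, I would repeat my top dose in shaken flasks one-tenth full of M9 succinate.

This request, though, specifies standard broth microdilution. The medium, format, inoculum and incubation are part of the definition of the value, and the breakpoints assume them. An inhibitory concentration from a succinate flask would be a different quantity and could not correct the MIC.

What I need is the ordinary procedure. I will prepare twofold dilutions, standardize the inoculum, and include growth controls, sterility controls and the quality-control strain. The MIC is the lowest concentration that prevents visible growth, and growth throughout the series is reported as an MIC above the highest concentration tested. Provided the controls pass, I will sign off the plate values.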